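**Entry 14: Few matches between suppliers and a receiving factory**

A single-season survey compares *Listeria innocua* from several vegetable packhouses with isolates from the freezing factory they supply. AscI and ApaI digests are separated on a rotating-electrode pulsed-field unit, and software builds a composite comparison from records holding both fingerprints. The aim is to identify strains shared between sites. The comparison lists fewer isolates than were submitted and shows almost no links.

**Possible cause:** The composite has excluded whole clones. Certain *L. innocua* strains type well with AscI yet yield nothing usable with ApaI, whatever the apparatus. A widespread strain can therefore vanish from every site at once.

**Remedy:** Match all isolates by AscI first. Redo missing ApaI digests once, using fresh plugs and an ApaI-positive control. Where the control cuts and the plug responds to AscI alone, enter "ApaI non-typeable" as the second half of the pulsotype. Make the software retain these records, and treat the resulting links as provisional pending sequencing.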